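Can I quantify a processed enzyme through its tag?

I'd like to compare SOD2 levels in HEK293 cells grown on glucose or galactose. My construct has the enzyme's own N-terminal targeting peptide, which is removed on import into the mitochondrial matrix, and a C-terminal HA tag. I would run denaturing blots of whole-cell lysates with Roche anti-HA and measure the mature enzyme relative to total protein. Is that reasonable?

Your targeting peptide sends the enzyme from the cytosol directly into mitochondria, so the protein never passes through the endoplasmic reticulum or Golgi. That makes your plan reasonable as it stands.

The route matters because Roche anti-HA does fail to see one particular mature protein. When an M3 muscarinic receptor variant with a signal peptide and extracellular HA and CLIP tags is made in HEK293-derived cells, denaturing blots with that antibody miss the major, N-glycosylated form and reveal only a lesser, faster band. This is why HA tags exposed outside the cell or inside secretory compartments deserve comparison with an independent antibody.

For SOD2, "mature" means that the import peptide has been removed from the end opposite your tag. There is no counterpart to the receptor's secretory maturation.

Use your normal replicates and unsaturated, linear exposures. Subtract local background from the mature SOD2 band, divide by the lane's total-protein signal, and compare galactose with glucose. Run it with the anti-HA you already have.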